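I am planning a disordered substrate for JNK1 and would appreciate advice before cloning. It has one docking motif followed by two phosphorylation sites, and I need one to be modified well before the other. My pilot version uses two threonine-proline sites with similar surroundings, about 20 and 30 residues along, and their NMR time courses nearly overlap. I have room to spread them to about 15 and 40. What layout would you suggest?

Change the intended early site to serine, keep the late one as threonine, and match their flanks, which can otherwise override JNK1's preference for serine. Spreading them will probably disappoint, because distance has little effect from roughly 13 to 43 residues downstream. Do not move either upstream, where phosphorylation is strongly suppressed and may never finish. To reverse the order, exchange the two acceptors.

Other labs have mixed results, so test this in your scaffold. Fit both curves to p(t) = 1 − exp(−kt), and use k_fast/k_slow to judge the separation.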